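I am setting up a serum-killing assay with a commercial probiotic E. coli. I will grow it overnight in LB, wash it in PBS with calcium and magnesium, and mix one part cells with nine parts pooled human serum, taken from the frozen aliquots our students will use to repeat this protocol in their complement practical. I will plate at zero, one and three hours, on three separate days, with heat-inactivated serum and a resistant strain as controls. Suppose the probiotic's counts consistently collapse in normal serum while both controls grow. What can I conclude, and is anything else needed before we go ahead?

A consistent collapse with both controls growing would show that the probiotic is serum-sensitive under these conditions, very probably through complement. That is plausible for a harmless gut strain, since a short O antigen or limited capsule protection can leave the outer membrane open to attack.

The heated serum shares nearly everything with the active serum, so growth in it argues strongly against iron restriction, poor nutrition, damage from washing or residual donor antibiotics as the cause. Antibody-mediated clumping can lower colony counts without killing, but antibodies largely survive standard heat inactivation, so it should affect that tube too. The resistant strain shows that the unheated serum is not indiscriminately toxic, and the zero-hour plates account for differences in inoculum.

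Heating does affect proteins besides complement, and antibodies or lysozyme may assist the killing. However, complement is much the likeliest heat-labile cause of a collapse in E. coli counts, and an inhibitor or depleted serum would only matter if you wanted to assign a pathway or make a stricter mechanistic claim. Overnight cells can be more tolerant than exponentially growing ones, but that would tend to hide sensitivity, and your students will grow them the same way.

The usual risk in moving such an assay into a classroom is that the class serum is weaker than the serum used in the pilot, because of a different pool or storage history. You are testing the very aliquots they will use, so your three days already address that, with the killing itself demonstrating activity after freezing and thawing.

Go ahead with the protocol as written, with nothing added. You can tell the students that this strain is killed by a heat-labile activity in human serum, consistent with complement, while the resistant strain withstands it.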